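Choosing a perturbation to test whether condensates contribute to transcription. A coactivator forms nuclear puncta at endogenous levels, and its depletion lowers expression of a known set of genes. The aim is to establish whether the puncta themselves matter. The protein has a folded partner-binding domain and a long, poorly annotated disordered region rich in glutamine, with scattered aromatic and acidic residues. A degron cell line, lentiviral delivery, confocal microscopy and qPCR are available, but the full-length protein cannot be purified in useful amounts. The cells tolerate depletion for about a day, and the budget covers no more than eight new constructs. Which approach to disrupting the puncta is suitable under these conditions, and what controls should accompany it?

I would use degron rescue with disordered-region substitution mutants, leaving the folded domain intact. Aromatics are the best first target, but they can also contact transcription partners, so change as few types as possible and test whether restoring puncta another way restores expression. None of this needs purified protein.

Give all eight constructs the same monomeric fluorescent tag and no degron:

- Wild type provides the rescue benchmark.
- Two aromatic mutants, one with the most abundant type changed to serine and one with only the rarer types changed, may separate assembly from other jobs. Losing transcription while keeping puncta would suggest such a job.
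- A glutamine-substituted variant tests the other likely driver.
- A disordered-region deletion shows that region's total contribution.
- A partner-binding mutant shows whether puncta can persist without function.
- Two add-backs fuse the puncta-deficient mutant to different self-associating modules, such as the FUS low-complexity region and an oligomerisation domain. FUS can activate transcription itself, so agreement between them matters.

Build the first five, then design the add-backs around the mildest mutant that loses puncta. Leave the acidic residues alone initially, since they may contribute directly to activation.

Transduce at low multiplicity and match expression to the endogenous protein, because overexpression can restore puncta. Score them after depletion, as endogenous protein can recruit mutants. Deplete for about four to six hours, confirm loss by blot, and measure five or so targets and two unaffected genes using intronic qPCR primers, with no-RT controls and three independent replicates. Include undepleted cells and depleted cells without rescue. Check each mutant's size, nuclear localisation, partner co-immunoprecipitation and, ideally, target occupancy by ChIP-qPCR.

If puncta and transcription fall and recover together while binding is preserved, you have good evidence that assembly contributes. Normal transcription without puncta in even one mutant argues that visible puncta are dispensable, although smaller clusters may remain. If no substitution removes them, spend the remaining constructs on a combined aromatic mutant or large deletions within the region. I would skip 1,6-hexanediol, which impairs transcription too broadly to be informative.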